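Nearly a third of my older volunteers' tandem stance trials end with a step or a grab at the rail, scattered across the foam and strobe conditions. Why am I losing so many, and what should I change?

Most likely, tandem stance is simply too hard for this group once you add foam or strobe. It is already near many older adults' limit on a firm floor, and failures spread across conditions point to the stance itself. I'd switch to semi-tandem, or feet together if foam still causes trouble, and use that stance throughout. Pilot the hardest condition on five or six volunteers, aiming for at least nine completed trials in ten.

Your existing records will help separate the other causes. Failures in the first few seconds or on first attempts suggest unfamiliarity, so give a practice trial per condition and let people settle holding the rail before you start. Failures late in trials or sessions suggest fatigue, so use 20 to 30 second trials with a minute's seated rest. If a few people account for most losses, screen with a ten-second tandem hold on firm ground, bearing in mind that excluding them narrows your sample. Keep the rail and a spotter, and never discourage grabbing.

Don't discard the failed trials, because that leaves only your steadiest performances and understates the effects. Report failure rates by condition and analyze time to first step or grab, treating completed trials as censored. If tandem is essential, make that time your main outcome.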